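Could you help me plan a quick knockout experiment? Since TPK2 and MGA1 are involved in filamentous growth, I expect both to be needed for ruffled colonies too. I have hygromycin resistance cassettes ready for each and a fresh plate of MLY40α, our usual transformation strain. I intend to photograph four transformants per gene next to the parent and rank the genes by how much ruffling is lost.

Change the parent before you transform. MLY40α carries a nonsense mutation in RIM15, 1216G>T. It still ruffles almost normally, but deleting either of your genes in it removes far more structure than in an intact strain. Your parental control would not expose that exaggeration.

1. Obtain MLY41a, the nominally congenic partner with intact RIM15, and verify the gene by sequencing. If you must use your stock, repair the mutation and sequence the repair.
2. Make both deletions in the verified strain, and use that same strain as the control. Keep mating type and ploidy matched, since MATα colonies are slightly simpler even with working RIM15, and diploids of this lineage are mostly smooth.
3. Grow everything side by side on yeast extract and peptone agar with 0.5% glucose. Score on day six with the labels hidden.
4. If you want to examine the enhancement, cross each knockout to a rim15Δ strain with another marker and compare all four segregant genotypes within each mating type.

The single deletions may be too mild to rank. A role in filamentation does not reliably predict smooth colonies.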